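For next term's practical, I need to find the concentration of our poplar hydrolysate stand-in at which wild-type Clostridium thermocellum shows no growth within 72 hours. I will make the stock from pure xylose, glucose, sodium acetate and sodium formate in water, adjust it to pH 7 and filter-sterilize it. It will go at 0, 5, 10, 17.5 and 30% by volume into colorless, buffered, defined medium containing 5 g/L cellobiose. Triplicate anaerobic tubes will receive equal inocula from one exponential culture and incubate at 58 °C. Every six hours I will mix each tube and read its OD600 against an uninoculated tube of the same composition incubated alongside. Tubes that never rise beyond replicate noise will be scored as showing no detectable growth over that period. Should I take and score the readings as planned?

Your readings will be trustworthy if changes in OD600 reflect cells and if real growth cannot slip past unnoticed. Actual hydrolysate is dark and can throw precipitates, but yours contains four pure, soluble compounds and is filtered. Cellobiose is soluble too, so there are no cellulose particles to scatter light or carry attached cells out of suspension. Mixing before each reading takes care of ordinary settling.

Sugars held at 58 °C for three days can brown somewhat, especially with amino compounds in the medium, and this would increase with the dose. However, you avoid autoclaving the stock, brown products absorb only weakly at 600 nm, and each blank has the same composition and heating history as its cultures. Growing cells could alter the browning by acidifying the medium, but that small mismatch would arise only in tubes that had already grown.

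Could a culture rise and fall unseen? C. thermocellum can lyse after exhausting its substrate, so a single reading at 72 hours might mislead you. Growth on 5 g/L cellobiose should give substantial turbidity, though, and it is very unlikely to appear and vanish within six hours. Your rule counts a rise at any time, so it also catches cultures that start after a long lag. A poor inoculum would show up in the 0% tubes, and an isolated oxygen leak would probably appear as disagreement among triplicates. Neutralizing the stock and buffering the medium make an accidental pH shock unlikely.

A flat trace will not prove that the cells are dead, but you are claiming only no detectable growth within 72 hours, which is what the practical needs. The series will bracket the threshold between two tested concentrations, or show that it lies above 30%. I cannot predict which without the stock's strength, but either result would be interpretable.

I am confident that the method suits your question. Take and score the readings as planned, and use the lowest concentration at which all three tubes stay flat, if the series reaches one.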